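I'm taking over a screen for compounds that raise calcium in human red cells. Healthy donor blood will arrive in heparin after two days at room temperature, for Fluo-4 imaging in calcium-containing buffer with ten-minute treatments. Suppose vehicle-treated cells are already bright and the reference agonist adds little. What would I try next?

Before adjusting doses, I should count the time these cells spend outside the body. Biology continues during storage and can erode a response before anyone tests it. Cattle neutrophils refrigerated for a working day respond weakly because these white cells have begun dying.

My red cells may instead be running out of fuel, probably leaving them leaky and less able to expel calcium. An inflated baseline would make active compounds look feeble.

Here cold can help, so I'd try full citrate-phosphate-dextrose-adenine (CPDA) tubes shipped at 4°C. Well-supplied, intact cells appear to matter more than native plasma calcium or pumping in transit. Chelators barely alter fresh signals, and either cold or CPDA can sustain them for 72 hours, though warm EDTA fails. Reports are inconsistent, so I'd check baseline and agonist response against the same donor's fresh blood before screening.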